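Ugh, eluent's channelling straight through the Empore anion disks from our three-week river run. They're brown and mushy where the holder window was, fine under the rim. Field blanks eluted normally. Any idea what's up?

The exposed faces have most likely fouled and broken down, so eluent runs through the weak spots. Bare disks can start deteriorating after about a week in fast river water, and the brown is probably humic staining, perhaps with biofilm and silt. Sound rims and normal blanks point away from your batch or solvent.

- To salvage these, tube each disk with its fragments, add surrogate, and shake twice with 10 mL of your usual eluent for 20 minutes. Centrifuge, filter and pool with any eluate already collected. Treat a spiked blank likewise, and report results as semiquantitative because uptake changed and sorbent may be missing.

- Next time, cover the disks with prewetted 0.2 µm polyethersulfone membranes and recalibrate for the slower uptake, which may still stop being linear well before three weeks. Pull spares weekly to check they last.

- If they must stay bare, or were already covered, shorten deployments, to about one to four days for bare disks.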